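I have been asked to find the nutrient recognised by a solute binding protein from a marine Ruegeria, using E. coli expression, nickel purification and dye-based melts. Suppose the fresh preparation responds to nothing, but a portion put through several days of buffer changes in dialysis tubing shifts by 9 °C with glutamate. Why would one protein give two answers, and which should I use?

This pattern can occur. A recombinant binding protein with high affinity for a common metabolite can be flat after ordinary purification and shift by about 10 °C after exhaustive dialysis. The evidence is thin, mostly one Pseudomonas arginine binder, so I need to verify it for my marine protein.

The reason is unsettled. Tight binders can hold host ligand through purification and release it slowly. However, excess glutamate should normally stabilise even a loaded protein. Dialysis might instead remove something that interferes, such as imidazole or nickel. It addresses either possibility, so I can proceed without knowing.

1. I will put a fresh batch through four consecutive dialyses with strong agitation. Four is a working choice, with no guarantee and no known minimum.
2. I will repeat the full panel, mixing 20 µL of 20–40 µM protein, 2 µL of 5× SYPRO Orange and 2.5 µL of 10–20 mM compound, alongside controls without compound.
3. I will follow shifts above about 2 °C with isothermal titration calorimetry, including relatives such as aspartate. Shift size is a poor measure of affinity.
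4. If my conclusion needs the cause, I will split one preparation between usual and exhaustive dialysis, matching buffer, time and temperature, and melt both with and without glutamate. A lower baseline melting temperature with a new or larger shift would suggest carryover. A new shift on an unchanged baseline would suggest interference. Equal, clear shifts would mean the usual preparation suffices.
5. If the new batch stays flat, I can try dialysis into 6 M guanidine hydrochloride and refolding through two consecutive dialyses. This is not a proven improvement, and misfolding creates false negatives, so I would confirm a cooperative melt before rescreening.

I will assign glutamate if calorimetry confirms it. If nothing responds on repetition, I will leave the ligand unassigned and widen the panel.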